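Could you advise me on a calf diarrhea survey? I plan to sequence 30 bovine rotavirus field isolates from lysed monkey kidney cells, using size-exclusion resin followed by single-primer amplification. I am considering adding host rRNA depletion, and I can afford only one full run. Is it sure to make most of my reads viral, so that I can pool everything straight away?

No, it isn't sure to, although I would include it. Without depletion, host nucleic acid survives the resin in avian reovirus field isolates from chicken cell lysates and can leave just a few percent of reads viral. Depletion can lift that above half. Your virus and cells differ, so the shortfall is a risk for you and the gain needs measuring.

Use DNA probes matched to the monkey cells' ribosomal and mitochondrial RNA, since those cells supply your background. Anneal them to the extracted RNA, treat with RNase H, follow with DNase I, and finish with a 2.2X bead cleanup. Only then reverse transcribe. Don't drop the last two treatments, which may account for part of the benefit.

Sequence a few of your calf isolates shallowly first. A culture-adapted strain can check reagents, but it may flatter your yield. Try 200× mean depth as a starting target, and check for 30× on all eleven rotavirus segments. Book the full run once that pilot tells you how many isolates fit.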